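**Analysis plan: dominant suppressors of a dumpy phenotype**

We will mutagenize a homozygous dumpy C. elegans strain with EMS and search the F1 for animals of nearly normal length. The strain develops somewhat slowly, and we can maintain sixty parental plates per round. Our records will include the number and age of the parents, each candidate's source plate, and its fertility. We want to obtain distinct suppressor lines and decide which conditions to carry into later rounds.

The conventional starting point would be to expose late L4s or young adults and rank conditions by F1 hits. That could reward animals that cannot transmit suppression. EMS lesions are fixed after varying numbers of divisions, so late exposure can leave an F1 mutant in its body but not its germline.

We will instead expose synchronized L2s, timing the first molt on a pilot plate. This leaves parental germline divisions in which mutations can become fixed. Several candidates will be singled from each positive plate, and every resulting brood will be scored.

We will report two quantities.

- The transmitting fraction is the number of candidates with non-dumpy F2 divided by the number of fertile candidates.
- The yield is the number of plates giving a heritable line divided by the number of treated parents.

Counting each plate once handles sibling clones, which should mostly be small. Yield will decide between conditions, and a low transmitting fraction will prompt earlier exposure. Nontransmitters will be called probable mosaics, since breeding alone cannot prove mosaicism. Our preference for L2 over L1 or L3 is provisional.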